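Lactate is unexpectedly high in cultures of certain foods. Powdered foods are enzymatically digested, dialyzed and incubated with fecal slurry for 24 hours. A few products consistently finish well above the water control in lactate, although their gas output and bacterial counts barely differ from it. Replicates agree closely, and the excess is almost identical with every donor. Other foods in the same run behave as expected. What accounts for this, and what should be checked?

Most likely, those foods brought the lactate with them and dialysis left some behind. Small acids can persist through many water changes, and a water control cannot correct for them. Microbial production should vary between donors and usually increases gas or counts. Check the labels for fermented ingredients, such as sourdough or yogurt, and added lactic acid or lactates.

Measure lactate in the dialyzed digests, at time zero, and after 24 hours without inoculum. If the excess is there from the start, dialyze longer with more water changes, testing the retentate before use. Report changes from each bottle's own baseline, minus the control's change, since a culture that finishes high may have started higher. Remember that bacteria can convert carried-over lactate to butyrate or propionate.

If extra dialysis doesn't help, carryover is still possible, but check for assay interference. Run an enzyme-free sample blank for a colorimetric assay, or confirm a chromatographic peak enzymatically, measuring both D- and L-lactate.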